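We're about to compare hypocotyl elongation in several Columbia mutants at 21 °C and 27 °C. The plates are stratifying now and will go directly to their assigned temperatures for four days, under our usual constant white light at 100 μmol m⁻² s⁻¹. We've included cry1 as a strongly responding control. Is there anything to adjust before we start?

Your seedlings will meet warmth at germination in bright, nightless conditions, where CRY1 masks most of wild type's response. Choose intensity, schedule and photoperiod jointly. Either dim to about 10 μmol m⁻² s⁻¹, or keep 100 and give everything four cool days before warming half for four more. Both produce strong responses, but expect cry1's percent increase to drop below wild type's. Eight-hour days offer another route, with warmth roughly tripling length over a week even at 150. Evidence across setups is limited, so pilot both genotypes under your lamps.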